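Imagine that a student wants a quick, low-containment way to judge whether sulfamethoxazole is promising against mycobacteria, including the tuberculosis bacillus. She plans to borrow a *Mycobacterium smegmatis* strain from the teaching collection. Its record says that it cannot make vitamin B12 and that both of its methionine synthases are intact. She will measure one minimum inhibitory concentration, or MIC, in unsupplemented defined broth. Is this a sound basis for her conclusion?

Her most important move is to measure that MIC with and without B12, side by side. An MIC can mislead when the broth lacks a nutrient that affects the drug's target pathway. In *M. smegmatis* like hers, which has working MetH, the B12-dependent methionine synthase, but cannot make the vitamin, adding B12 restores resistance. Her single plate would make the drug look too good.

Now notice that the direction does not carry across species. In *M. tuberculosis* with defective MetH, B12 makes the cells much more susceptible to sulfamethoxazole. There, leaving it out can conceal a weakness that the bacteria display within macrophages.

So any claim about tuberculosis needs its own test. Where MetH is defective or unknown, that means three media: one without B12, one with it, at 0.3 mM in 7H9-S, and one with B12 plus 1 mM methionine. Each needs growing drug-free controls. An intact strain must go alongside, because defective strains alone can exaggerate activity.

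She should add the B12 plate, report both MICs, and confine her conclusion to the strain she tested.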